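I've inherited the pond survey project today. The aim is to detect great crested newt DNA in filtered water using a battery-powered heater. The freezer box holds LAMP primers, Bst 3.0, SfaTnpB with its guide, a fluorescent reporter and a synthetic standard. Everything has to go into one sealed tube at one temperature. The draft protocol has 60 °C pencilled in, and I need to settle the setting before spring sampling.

What I need is cleaved reporter. Each activated SfaTnpB cuts many molecules, so I can afford amplification too weak for a gel. At 60 °C I risk plenty of DNA and no fluorescence, and even 55 °C, which the nuclease tolerates alone, is probably too warm.

I'll try the full mix every two degrees from 54 down to 42 °C against blanks. If primers or polymerase hinder cleavage, I'll reduce them, then let reliable detection of dilute standards decide. My guess is 46–48 °C, but that is unproven for newt primers.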